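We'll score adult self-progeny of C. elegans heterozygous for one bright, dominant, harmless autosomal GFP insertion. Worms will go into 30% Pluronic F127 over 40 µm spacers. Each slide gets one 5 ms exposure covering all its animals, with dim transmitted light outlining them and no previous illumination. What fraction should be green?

Bleaching would be most people's concern, but your only exposure is also the first.

I paused longer over the gap, because slight differences in a confining surface can greatly alter motion. A barely visible kink in a simulated flask wall, for example, markedly lowers the crest of the swirling liquid. For adult worms in your gel, movement per five seconds falls from about 120 µm uncompressed to 24 µm with your spacers. It reaches 1–2 µm with 30 µm spacers, which flatten them to about half their width and suit short sessions. Labs disagree somewhat, so verify that before any future work with stacks.

Your worms may well crawl, then. To spoil a count, though, they would have to blur beyond recognition or be recorded twice. They move about 0.02 µm in your exposure, and each appears once. Mount them as planned and expect about three quarters to be green.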